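## Deeper cuts can restore activity

In at least one retroviral RNA stability element, activity drops and then returns as the 3' end is trimmed. This 400-nt element follows a stop codon and protects viral RNA from nonsense-mediated decay in chicken cells. At its native site, removing roughly 40, 80 or 120 nt lowers RNA levels compared with the intact element. Slightly deeper cuts, which remove a whole flanking hairpin, leave levels near normal.

The usual approach is to stop after a few consecutive failures and call the removed RNA required. Here, that would mislabel about 120 nt that the element does not need at this site, and put the boundary about 150 nt too far out.

One unproven possibility is that the shallower cuts disrupt folding in the dispensable region, although one failing cut leaves the hairpin sequence whole. Activity could instead depend on the junction with downstream sequence, or the distance to it, since every cut changes both.

## Cut past the flanking structure

By default, keep cutting past inactive truncations until the whole neighbouring structure is gone, and set the boundary from the shortest active construct. In this element, removing 133–153 nt from the 3' end keeps activity, and the 153-nt cut sets the boundary.

A workable way to confirm the core is to combine the 5' and 3' trims, then inhibit decay with dominant-negative Upf1. Compare each construct with itself under wild-type Upf1. Protected RNA stays near normal levels in both conditions, while RNA lacking the element rises when decay is inhibited.

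## Check a boundary before accepting it

Make two or three cuts beyond the inactive truncation, including one that removes the whole neighbouring predicted structure. Assay them in replicate beside full-length and no-element controls.

If activity returns, the removed RNA is dispensable at that site whatever the mechanism, so move the boundary inward. If it does not, keep the last active construct as your working boundary, and try an equal-length scrambled replacement before calling the sequence itself required.

## Other ends and other sites

Partial trimming does not always cause failure. At this element's 5' end, a cut leaving part of a dispensable pseudoknot keeps activity. Loss and recovery in other elements is unproven, but allow for it when mapping them.

A boundary also depends on position. The 155-nt core works at its native site but fails when placed just after a premature stop codon further upstream, where the full element works. Use the shortest active construct at the site where you mapped it. When moving the element, keep its flanks, and trim them only after retesting there.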